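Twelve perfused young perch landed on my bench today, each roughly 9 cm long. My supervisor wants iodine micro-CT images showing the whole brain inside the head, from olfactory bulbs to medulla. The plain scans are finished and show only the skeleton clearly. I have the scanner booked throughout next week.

What else will take up iodine besides brain? The lenses will, heavily, and they flank the front of it. If I simply drop these heads into stain, beam hardening may lay a false shadow over tissue I need. Converting to Hounsfield units would not lift it.

Monday therefore begins with dissection. On each side, I'll keep the surface damp, cut a little opening at the cornea's rim, snip the ligament and muscle holding the lens, and slide it out. I must leave the eye cup where it is and avoid dragging on the optic nerve.

There is no need to drill these skulls, since a few days of fresh stain should suffice. Each perch head gets 50 mL of 1% iodine with 2% potassium iodide (w/v, aqueous), stirring at room temperature, fresh every morning.

Friday is only my estimated finish. I'll follow one head daily until its slowest region stands out crisply and the interquartile range there has peaked. I don't know how large the shadow would be, so a spare stained with intact eyes would make a useful check.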